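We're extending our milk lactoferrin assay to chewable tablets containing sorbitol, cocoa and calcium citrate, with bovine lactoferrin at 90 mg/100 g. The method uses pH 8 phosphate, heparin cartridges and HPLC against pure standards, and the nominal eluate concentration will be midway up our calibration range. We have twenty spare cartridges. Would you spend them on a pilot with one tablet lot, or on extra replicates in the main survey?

Sensitivity is what people usually ask about at such a low dose, but a mid-range eluate leaves you plenty of signal. The larger change is that you are putting a familiar analyte in unfamiliar company. A method's yield depends on everything else in the sample, which can trap the target or interfere with its collection, and clean standards register none of that.

Cocoa components might retain lactoferrin, and any calcium that reaches the cartridge can inhibit binding. Extra replicates would then just make you more confident that sound tablets were deficient. I can't say that it will happen. Plain phosphate often works for dairy foods, yet labs get conflicting recoveries from partially hydrolysed formula, for reasons still unknown.

Run the pilot, and make it a recovery test. Extract spiked and unspiked ground tablets twice in warm phosphate, checking the pH after homogenising, and see what fraction of the addition you find. Spiking a finished extract as well will help separate cartridge losses from extraction losses.

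If you recover less than 90%, try fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, at pH 6.0. In one lab's dairy experience, capture survives this urea concentration, the additives do best in combination, and raising the pH costs recovery. Consider two or three extractions at your dose, and start the survey once tablet spikes come back adequately.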